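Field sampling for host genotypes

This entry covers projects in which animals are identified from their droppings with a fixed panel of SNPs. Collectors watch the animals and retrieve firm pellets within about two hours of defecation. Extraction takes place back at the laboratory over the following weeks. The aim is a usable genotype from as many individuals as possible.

Shake each pellet in lysis buffer before anything is frozen. Pellets frozen dry and then shaved can leave most loci uncalled, whereas washes can approach tissue quality.

1. Pilot shaking time and force on pellets from the same animals, so that everyone follows one routine. Support comes from koalas in a humid climate with one kit, so test other species and conditions too.
2. Issue roomy tubes holding the kit's starting buffer volume (800 µL of CD1 for PowerFecal Pro), so that the wash can enter extraction directly.
3. Promptly shake one pellet in each capped tube, keeping it intact. Host cells lie on the outside, and buffer without shaking does little good.
4. Take the pellet out, which probably removes most inhibitors.
5. Chill the liquid, freeze it at −20°C as soon as possible and ship it frozen to limit degradation.
6. Extract from the liquid within a month, since longer storage is unverified.
7. Score each sample's fraction of uncalled loci and check replicate agreement. DNA yield misleads because it includes food and microbes.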